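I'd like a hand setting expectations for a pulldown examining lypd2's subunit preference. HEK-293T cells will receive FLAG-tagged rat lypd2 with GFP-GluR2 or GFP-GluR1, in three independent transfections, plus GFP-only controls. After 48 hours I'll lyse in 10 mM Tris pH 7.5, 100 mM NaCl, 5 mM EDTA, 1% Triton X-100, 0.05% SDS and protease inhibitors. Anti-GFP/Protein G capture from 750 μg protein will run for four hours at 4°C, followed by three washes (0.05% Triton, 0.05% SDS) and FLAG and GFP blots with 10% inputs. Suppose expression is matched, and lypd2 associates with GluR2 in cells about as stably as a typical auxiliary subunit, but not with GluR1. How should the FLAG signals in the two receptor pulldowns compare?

Let's follow the complex through each solution, starting with whether SDS could pull it apart. In the lysis buffer we have twenty times more Triton than SDS by weight, so the SDS is largely held in mixed micelles and little is free to unfold protein. That is milder than ordinary RIPA, and an association as stable as a typical auxiliary subunit's should largely survive four cold hours. We also have no reductant to open lypd2's disulfides, and no particular reason to expect a metal-dependent contact that EDTA would break.

The washes deserve a closer look, because Triton falls to 0.05% while SDS stays the same. That leaves more free SDS and makes them the most stringent step. They could strip a marginal partner, but to erase our comparison they would have to remove nearly all of a stable complex in three brief, cold exposures. Some loss of yield is more likely than that.

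Could the detergent instead create an association? Lypd2 is GPI-anchored, and cold Triton can leave such proteins in resistant membrane fragments. We might lose some in the clearing spin or carry some down with any membrane-bound bait, which soluble GFP would not reveal. However, GluR1 is a closely related membrane protein at matched expression, so it should collect similar background, and this is unlikely to create or reverse a preference.

We should therefore see a clearly stronger FLAG band with GFP-GluR2, while GFP-GluR1 sits at or near the GFP-only background. The GluR2 band may well be weaker than the 10% input, since only part of the overexpressed lypd2 will be receptor-bound. We should take inputs from the cleared lysate, keep the washes cold, short and equally timed, and compare FLAG after normalising to the full-length GFP-receptor recovered in each pulldown.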